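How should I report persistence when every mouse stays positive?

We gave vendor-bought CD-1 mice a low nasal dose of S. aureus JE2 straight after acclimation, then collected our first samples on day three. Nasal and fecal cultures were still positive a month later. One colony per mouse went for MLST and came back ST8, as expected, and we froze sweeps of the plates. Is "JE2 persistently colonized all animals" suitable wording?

Your first cultures were taken after dosing, so you don't know what the mice arrived with. Commercial mice can carry resident S. aureus, including ST8, which MLST cannot distinguish from JE2. Residents may also block the incoming strain, so you could get these results with no JE2 present. How often this happens is unknown, but your freezer can answer for your mice.

Streak the sweeps and sequence the spa repeat region of random colonies alongside your stock. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, so fourteen will detect a 20% minority about 95% of the time. A different spa type points to another strain. Since you lack a baseline, confirm matches by whole-genome comparison or a validated JE2-specific marker. Then report the proportion of mice with confirmed JE2. Meanwhile, write "All animals carried ST8 S. aureus of unconfirmed origin."

Next time, culture noses and feces from each shipment beforehand, save the isolates, exclude carrier cages, and keep separately caged shams from that shipment.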